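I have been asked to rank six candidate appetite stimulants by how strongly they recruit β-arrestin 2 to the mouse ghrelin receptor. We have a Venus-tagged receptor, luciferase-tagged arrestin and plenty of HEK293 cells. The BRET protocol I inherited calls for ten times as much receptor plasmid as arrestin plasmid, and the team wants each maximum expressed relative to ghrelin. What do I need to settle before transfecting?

The ghrelin receptor is active without ligand, and this protocol supplies it in excess. It could occupy arrestin beforehand, shrinking or erasing the responses I must rank. I will keep arrestin DNA low and fixed and dilute receptor DNA across a thousandfold range, reaching well below 1:1 and balancing with empty vector. Each level gets vehicle, saturating ghrelin and an inverse agonist. High basal BRET that falls with inverse agonist but barely rises with ghrelin means too much receptor. I will rank the compounds where ghrelin gives its largest reproducible rise.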